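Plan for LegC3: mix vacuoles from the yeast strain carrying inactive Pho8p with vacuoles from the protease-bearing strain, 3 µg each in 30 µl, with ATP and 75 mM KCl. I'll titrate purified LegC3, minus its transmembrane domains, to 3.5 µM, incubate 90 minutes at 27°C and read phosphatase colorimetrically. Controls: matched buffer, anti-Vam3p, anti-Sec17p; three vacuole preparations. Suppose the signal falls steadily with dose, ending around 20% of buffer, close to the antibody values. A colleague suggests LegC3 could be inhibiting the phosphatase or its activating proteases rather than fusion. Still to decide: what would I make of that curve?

The colleague's suggestion turns on whether LegC3 can reach the reporter. The catalytic domain of pro-Pho8p faces the vacuole lumen, and the activating proteases are inside the partner vacuoles. Fusion mixes these contents, and maturation takes place behind a sealed membrane. LegC3 is added outside and lacks its transmembrane domains, so it has no evident route to either enzyme during the 90 minutes. To suppress activation by 80%, it would have to enter most vacuoles and also be an effective protease inhibitor, which is an unlikely combination.

LegC3 does meet the phosphatase when detergent is added for colour development. By then, however, maturation has occurred, and the usual developing buffer dilutes the reaction roughly tenfold or more. A few hundred nanomolar LegC3 would have to inhibit most of the phosphatase in alkaline detergent with abundant substrate. Nothing about this coiled-coil protein suggests such an activity. Adding the top dose to a completed reaction just before development would answer the point cheaply, and the signal should be essentially unchanged.

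A remaining possibility is that the protein ruptures vacuoles, dispersing their contents before they can mix. That would require destroying most of the organelles, which is improbable for a soluble construct with its hydrophobic segments removed. Salt or other components of the protein stock are already covered by the matched buffer.

The curve should therefore be read as dose-dependent inhibition of vacuole fusion by LegC3. Since anti-Vam3p and anti-Sec17p define the floor of the assay, a signal near theirs at 3.5 µM means that inhibition is nearly complete, with much of the remaining 20% being background. The half-maximal dose should be estimated between the buffer and antibody values. The curve does not identify whether priming, docking or membrane merger is the step affected.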